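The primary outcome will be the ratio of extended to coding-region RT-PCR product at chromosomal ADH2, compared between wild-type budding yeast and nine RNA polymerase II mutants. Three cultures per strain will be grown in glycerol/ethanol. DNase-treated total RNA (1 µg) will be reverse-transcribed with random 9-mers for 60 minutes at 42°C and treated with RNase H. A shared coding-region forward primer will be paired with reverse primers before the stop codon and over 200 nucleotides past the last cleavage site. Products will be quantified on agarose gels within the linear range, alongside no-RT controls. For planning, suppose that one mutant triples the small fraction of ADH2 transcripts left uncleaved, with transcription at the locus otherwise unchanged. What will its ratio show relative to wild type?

Let's write down what we measure. The extended product comes from uncleaved RNA, while the coding product comes from cleaved and uncleaved RNA together. Our ratio is therefore the uncleaved fraction multiplied by a detection factor, and we need that factor to match between strains.

The longer amplicon will be reverse-transcribed and amplified less efficiently, and will bind more stain per molecule. That could shift the absolute ratio severalfold, but we have the same sequences and conditions in both strains, so within the linear range it cancels.

Random priming cancels slightly less neatly. Uncleaved RNA offers more downstream priming sites, so it may be overrepresented in the coding product too. If we roughly assume double weighting and a rise from 1% to 3%, we get 2.94-fold instead of threefold. This only matters when the uncleaved fraction is large.

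Genomic DNA could add a floor to the rare extended signal and compress the difference, but we have digested it, and the no-RT lanes would reveal enough to matter.

So we should see about three times the wild-type ratio. We can read that as a relative increase in uncleaved ADH2 RNA, though the raw band ratio is not the absolute uncleaved fraction.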